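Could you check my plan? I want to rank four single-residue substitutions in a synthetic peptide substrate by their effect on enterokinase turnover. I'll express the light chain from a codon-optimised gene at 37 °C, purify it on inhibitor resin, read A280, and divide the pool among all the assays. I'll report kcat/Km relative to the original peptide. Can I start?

You're comparing rates divided by total protein, a figure that can include molecules doing little work. That can create false differences when preparations contain unequal shares of them. With enterokinase, changing the codons or expression temperature can alter apparent kcat severalfold even after inhibitor resin, probably through misfolding, which is why enzyme mutants must be made under matched conditions.

That confusion needs at least two preparations, though, and you have one. Your substitutions are in the substrate, every peptide meets the same enzyme pool, and its concentration cancels from your ratios.

So go ahead. Run each substrate series, fit the curves, and divide each kcat/Km by that of the original peptide.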